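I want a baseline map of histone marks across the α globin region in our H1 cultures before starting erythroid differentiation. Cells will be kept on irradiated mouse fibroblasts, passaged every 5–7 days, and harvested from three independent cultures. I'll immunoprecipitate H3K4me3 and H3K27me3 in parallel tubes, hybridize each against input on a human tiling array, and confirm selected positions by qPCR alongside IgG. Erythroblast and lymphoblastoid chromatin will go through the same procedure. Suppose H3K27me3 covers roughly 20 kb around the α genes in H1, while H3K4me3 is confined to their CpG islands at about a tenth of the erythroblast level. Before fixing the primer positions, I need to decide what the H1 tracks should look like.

The detail that stands out is the weak H3K4me3 inside an H3K27me3 domain. Parallel immunoprecipitations average over cells, so this could reflect both marks on the same chromatin, or a minority of cells carrying H3K4me3 while the rest carry H3K27me3. That distinction would matter for a claim of co-occupancy, which needs sequential ChIP. My aim is a baseline map of the cultures, however, and either arrangement gives the same tracks and the same primer positions.

H1 should show a broad H3K27me3 block of roughly 20 kb, with small, narrow H3K4me3 peaks at the α gene CpG islands inside it. This is a bivalent pattern at the population level. Erythroblasts should show about tenfold stronger H3K4me3 and little H3K27me3, while lymphoblastoid cells should retain H3K27me3 with little H3K4me3.

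I will place human-specific primers at the α promoter islands, between islands within the block, near both edges, and outside it on each side. An active housekeeping promoter and a known Polycomb target will serve as positive controls, with IgG setting the background.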